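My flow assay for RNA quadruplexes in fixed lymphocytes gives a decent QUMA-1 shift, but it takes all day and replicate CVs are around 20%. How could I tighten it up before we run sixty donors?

My first move would be to fix the number of cells per volume of dye and cut out washes. QUMA-1 staining depends on the dye-to-cell ratio and can fade as dye washes out, so uneven cell losses and waiting times are the likeliest sources of your 20%.

- Count after fixation and stain equal numbers, say 200,000 cells in 200 µl, from one fresh master mix. Titrate from 0.25 to 2 µM and choose a concentration where small changes matter least.
- Try 20 to 30 minutes of staining and acquire without washing, since free dye is only weakly fluorescent. Check signal stability over an hour or two. If it drifts, stagger the additions, and if background is high, keep one timed wash.
- Standardise fixation at, for example, 15 minutes in 4% methanol-free formaldehyde, using RNase-free buffers without serum. Working in 96-well plates with a multichannel saves much of the handling time.
- Record the median from at least 10,000 singlet lymphocytes, excluding dead cells with a violet fixable stain. Add subset markers if possible, since donors differ in composition, but keep them clear of QUMA-1's broad red emission.
- Set detectors against beads daily, and run dye-containing sample briefly before recording so the tubing equilibrates.

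To find the noisy step, take one donor and compare five reads of one tube, five stains of one fixed batch, and five separate fixations. Wherever the CV jumps is the place to work. Under 10% is a reasonable target.

For the study, freeze many aliquots of one reference donor, process one with every batch and express results relative to it. Run duplicates, mix study groups across batches, and include unstained and RNase-treated controls. Cryopreserving all donors would let you finish in five or six runs, provided a fresh-versus-frozen pilot agrees. If staining remains variable, barcode the reference cells with CellTrace Violet, move the viability dye to another channel, and spike them into every well.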